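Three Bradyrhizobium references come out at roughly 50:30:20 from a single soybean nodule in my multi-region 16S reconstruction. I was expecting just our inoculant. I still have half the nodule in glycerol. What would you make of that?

My first guess is that you have one strain whose reads are being shared among three references. Bradyrhizobium 16S is highly conserved, and if your inoculant has no exact match in the database, the reconstruction can approximate it with a blend of relatives. Even with an exact match, it can add relatives to explain read errors or uneven amplification between regions. Soybean bradyrhizobia usually have only one or two rRNA operons, so differences between copies are an unlikely explanation.

Real mixed occupancy comes next. Soybean nodules can hold more than one strain, especially in soil with a history of soybeans, although three is less usual. Surface carryover is unlikely to supply half the reads from a healthy nodule.

The quickest check is to denoise each region separately with DADA2 and compare the Bradyrhizobium variants with your inoculant's 16S. One dominant variant in every region points to a reconstruction artefact, so add the inoculant's sequence to the database if it's missing and rerun. If the split persists, reconstruct each region alone, since one may give a narrower list, and check that list against the other regions' reads. Two or three abundant variants within a region, at ratios compatible with 50:30:20, suggest a real mixture. Running the inoculant alone is also a good control, because the same split from a pure culture settles it. Check its label too, as some products contain several strains.

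If you need to know whether the occupant really is your inoculant, use the saved half, since native strains can have identical 16S. Rinse off the glycerol, crush it in sterile water and plate dilutions on yeast mannitol agar with Congo red at 28°C for 7 to 14 days. Don't bleach it now that it's cut, as that could kill the bacteria inside. Compare about 20 colonies with the inoculant by BOX-PCR, or by sequencing recA and glnII. That gives you a very good chance of catching a strain present at 20%.

Keep some of the homogenate frozen. If nothing grows, you can still amplify and deep sequence recA directly from it.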